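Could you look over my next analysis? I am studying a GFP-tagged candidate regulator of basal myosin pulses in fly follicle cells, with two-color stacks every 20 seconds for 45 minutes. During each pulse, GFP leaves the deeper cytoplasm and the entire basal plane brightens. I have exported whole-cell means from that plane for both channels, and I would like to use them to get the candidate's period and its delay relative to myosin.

Your whole-cell means will do the job. They mislead when a protein only changes position within the measured plane. Myosin phosphatase, for example, collects at the myosin patch while its basal total holds nearly steady, so gains and losses cancel and a small patch region must be compared with the cell mean. Your candidate arrives from deeper cytoplasm and brightens the entire plane. That is net recruitment, which is exactly what your exported traces detect.

Correct each trace for bleaching and normalize it to its own mean. Autocorrelate each channel and take the first peak beyond zero lag as its period. Myosin should come out near six or seven minutes. Then calculate corr[myosin(t), candidate(t + τ)] and locate the peak within half a period of zero. A negative τ means your candidate leads, and a positive one means it trails. Multiply delay divided by period by 360° if you want a phase.

Do this cell by cell, summarize by egg chamber, and state the 20-second frame interval alongside the delay.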